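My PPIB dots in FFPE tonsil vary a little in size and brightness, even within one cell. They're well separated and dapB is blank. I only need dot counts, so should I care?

No, that's normal, and you can go ahead and count. Each dot generally represents one transcript, and its size and brightness depend on how many probe pairs bound and where it sits relative to the focal plane. In FFPE, some transcripts are partly fragmented or masked by crosslinks, so dots vary even within a cell. Well separated dots with a blank dapB are just what you want.

A few habits will keep the counts reliable:

- Count each distinct dot as one, whatever its brightness. Size and intensity only matter when you need to estimate how many transcripts are in a merged cluster.
- If you use software, set the threshold and size range to catch the faint dots while dapB stays near zero. Check it by eye on 20 or so cells, making sure bright dots aren't being split in two.
- Keep acquisition and analysis settings the same across the slides you compare.
- If you're imaging fluorescence, avoid saturation and take a short z-stack so you don't miss dots above or below the focal plane.

Tonsil lymphocytes are tightly packed and have little cytoplasm, so assigning dots to the right cell is a bigger source of error than dot size. Give the cell outlines a quick look before running the whole set.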